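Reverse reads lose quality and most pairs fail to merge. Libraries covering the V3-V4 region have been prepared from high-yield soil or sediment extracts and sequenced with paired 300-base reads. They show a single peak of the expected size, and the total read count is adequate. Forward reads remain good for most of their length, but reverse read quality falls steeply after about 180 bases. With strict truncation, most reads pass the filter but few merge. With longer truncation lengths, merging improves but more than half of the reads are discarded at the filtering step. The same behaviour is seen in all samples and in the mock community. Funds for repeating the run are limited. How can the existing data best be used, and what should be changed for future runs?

The data are probably recoverable, since strict truncation is most likely just removing the overlap. After primer removal, V3-V4 inserts reach about 430 bases, so the retained lengths should total about 450.

In DADA2, try truncating primer-trimmed reads at 275 forward and 175 reverse, with maxEE relaxed to 3 and 5. Test a few combinations on the mock, checking that taxa with longer inserts survive. If losses remain high, try merging untruncated reads in VSEARCH before quality filtering. Failing that, forward reads alone, cut to about 250 bases, give good genus-level profiles without resequencing.

Ask the facility to check cluster density and PhiX error rates, because overloading, low base diversity or faulty reagents could be responsible, and a reagent fault may earn a free rerun. Next time, load less, add 15 to 20% PhiX and use staggered primers, or switch to V4.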